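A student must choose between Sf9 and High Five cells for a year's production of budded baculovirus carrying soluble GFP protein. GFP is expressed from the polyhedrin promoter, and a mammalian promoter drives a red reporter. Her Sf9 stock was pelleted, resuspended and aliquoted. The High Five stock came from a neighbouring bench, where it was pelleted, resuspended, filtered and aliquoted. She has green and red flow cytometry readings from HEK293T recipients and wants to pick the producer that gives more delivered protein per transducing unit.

Question 1. Can these readings identify the better producer?

They cannot, because only the High Five virus met a filter after concentration. That treatment can cut free protein delivery severely yet leave reporter titre nearly intact, possibly by rupturing the slack envelope. Dividing by titre therefore leaves the bias in place, and High Five could look inferior through handling alone. There is no established loss factor with which to repair the numbers.

Question 2. How should she prepare a fair comparison?

She should harvest fresh cultures of both lines and treat them identically, filtering only before concentration. Each is clarified for 10 minutes at 4,000 × g, and its dilute supernatant goes through a 0.45 µm PVDF membrane. All later work is aseptic. She spins for 90 minutes at 80,000 × g in sterile tubes, eases each pellet from roughly 35 mL into 1 mL of ice-cold sterile PBS (pH 7.4), and divides it straight into vials. These last up to two weeks at 4 °C. Storage at −80 °C requires 5% glycerol and a delivery check after thawing. She also cultures a sample of each batch and replaces any that is contaminated.

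Question 3. Which measurements should decide the choice?

She spins a dilution series onto HEK293T cells for 30 minutes at 600 × g, then measures cellular green fluorescence at 4–8 hours and red at 24 hours. With N cells, and V mL of stock giving 10% red cells, the titre is 0.1 × N/V transducing units per mL. The better producer gives more green at the same non-saturating number of units per cell. Tube brightness is no substitute, as it includes unpackaged GFP. She can confirm packaging by showing that GFP travels with virions on a 20–60% sucrose gradient. Any step added during scale-up should pass the same cell assay, using treated and untreated halves of one batch.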